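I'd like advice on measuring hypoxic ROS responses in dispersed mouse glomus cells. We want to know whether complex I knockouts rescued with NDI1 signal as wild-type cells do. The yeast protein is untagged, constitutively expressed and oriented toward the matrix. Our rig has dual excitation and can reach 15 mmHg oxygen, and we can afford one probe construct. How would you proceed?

I'd start from the orientation of the part you've swapped in. A stand-in enzyme may do the original's job while releasing by-products in a different place. The difference should be clearest near the enzyme, whereas farther away those by-products can resemble the proper signal.

For you, the conventional choice would be an intermembrane-space probe, which shows a hypoxic rise in both rescued and wild-type cells. You would call them alike. But with NDI1, matrix ROS goes up when it would normally go down, probably because the enzyme spills electrons as the chain backs up. The evidence is still slim, but it tells you where to look.

Spend the money on matrix-targeted roGFP. Image each cell continuously from baseline through hypoxia to recovery, then add 0.1 mM hydrogen peroxide to confirm that the probe responds. Calculate background-subtracted F400/F484, in which an increase means oxidation, and compare the direction of change among wild type, knockout and rescue. Keep your reference animals free of NDI1, since it produces the matrix rise even when complex I is there.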